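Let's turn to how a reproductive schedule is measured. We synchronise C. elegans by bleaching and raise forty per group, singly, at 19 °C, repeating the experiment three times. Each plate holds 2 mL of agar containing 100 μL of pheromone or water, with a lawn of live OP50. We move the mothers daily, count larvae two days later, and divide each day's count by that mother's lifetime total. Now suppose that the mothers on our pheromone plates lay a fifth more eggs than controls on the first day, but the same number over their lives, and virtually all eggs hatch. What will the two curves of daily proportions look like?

Following one mother through the experiment, she feeds on OP50, senses pheromone from the agar and lays eggs until she is picked up each day. The move may briefly interrupt laying, but she is off the plate for seconds and lands on the same treatment. Shifting a fifth of a day's output would take a pause of several hours in one group only, whereas her recovery should take minutes, and controls are handled alike.

Her food is alive, so it could metabolise some pheromone or alter how she responds. However, both groups eat the same lawn, and you have supposed that the difference in laying really occurs on these plates. Bacterial involvement would bear on the mechanism, and on whether the effect persists on killed food, but it would not distort these curves.

Her offspring also experience the pheromone while they wait to be counted. They hatch in roughly half a day and are two to three days from laying when you score them. At 19 °C the oldest will be around the final moult or just adult, too young to have contributed an appreciable second generation of larvae. Pheromone might alter their stage, but a faster or slower worm still counts as one. With ample food and virtually complete hatching, counts should closely track the eggs laid.

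The curves will therefore show the real shift towards earlier reproduction. Because lifetime totals are equal, the pheromone curve will be 1.2 times the control on day one: if controls produce 25% of their brood then, treated mothers will produce 30%. Each curve sums to 100%, so the pheromone curve must later fall below the control, with the deficits adding up to the initial excess, five percentage points in this example. Your assumptions do not fix which later days carry that deficit, and both curves will approach zero as sperm run out.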